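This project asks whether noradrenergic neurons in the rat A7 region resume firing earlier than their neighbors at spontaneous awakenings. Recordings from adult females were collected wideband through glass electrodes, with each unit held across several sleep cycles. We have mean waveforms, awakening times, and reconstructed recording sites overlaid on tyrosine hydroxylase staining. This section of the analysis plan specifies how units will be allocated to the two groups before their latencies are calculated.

**Rationale.** A width threshold would mix the groups, since an ordinary spike that is slow throughout can be as broad as a noradrenergic one. A notch requirement would miss many target cells. The more useful feature is a trough that is late for the length of the first phase.

**Measurement.** All waveforms will be band-passed at 0.3–3 kHz and displayed peak upward. We will divide the onset-to-trough interval (D3) by the interval from onset to the post-peak baseline crossing (D2). Ordinary units should cluster around 1.5, and we will review our landmarks if they do not.

**Allocation.** A unit will count as putative noradrenergic when its quotient exceeds about 1.7 and its site falls among stained neurons. Shape alone overcounts, so units failing either condition will join the neighbors.

**Safeguards.** The value 1.7 is provisional and lacks independent confirmation. With firing patterns concealed, we will place the final boundary in the gap between our own clusters, or withhold the split if none appears. We will also recalculate quotients by state and firing rate, and compare latencies again with marginal units switched.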